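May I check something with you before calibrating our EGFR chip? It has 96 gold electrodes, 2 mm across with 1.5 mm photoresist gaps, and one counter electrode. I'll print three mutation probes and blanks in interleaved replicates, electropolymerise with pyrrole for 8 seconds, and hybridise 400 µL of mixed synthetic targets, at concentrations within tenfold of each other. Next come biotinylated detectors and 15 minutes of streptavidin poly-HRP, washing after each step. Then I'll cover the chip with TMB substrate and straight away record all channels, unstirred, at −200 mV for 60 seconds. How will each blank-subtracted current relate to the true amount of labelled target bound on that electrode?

Each blank-subtracted current should be roughly proportional in magnitude to the labelled target on that electrode, provided TMB supply isn't limiting. Bound HRP oxidises TMB locally, and the gold beneath reduces it at −200 mV.

With one shared solution, could product reach a neighbour? Taking a diffusion coefficient of roughly 5 × 10⁻⁶ cm²/s, it travels about 0.25 mm in 60 seconds, well short of your 1.5 mm gaps. You're reading immediately without stirring, and the targets are within tenfold, so spillover should be negligible. The common counter electrode just carries the summed current, while each channel measures its own. You can calibrate them as independent sensors, using the same time window throughout.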